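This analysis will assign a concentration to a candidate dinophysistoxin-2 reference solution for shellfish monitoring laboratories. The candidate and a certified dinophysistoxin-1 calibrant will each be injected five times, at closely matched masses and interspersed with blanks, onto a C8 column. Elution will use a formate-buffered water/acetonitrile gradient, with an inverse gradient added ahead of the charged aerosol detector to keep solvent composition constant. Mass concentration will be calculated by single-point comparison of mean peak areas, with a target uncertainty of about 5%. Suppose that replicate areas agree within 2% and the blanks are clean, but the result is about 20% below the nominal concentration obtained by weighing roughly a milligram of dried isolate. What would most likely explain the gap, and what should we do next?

Each of your two numbers rests on an assumption about the material. Charged aerosol detection gives similar response per unit mass for nonvolatile compounds that form similar particles from the same solvent. These toxins fit that well: both are nonvolatile polyether acids of about 805 and 819 Da, differing by one methyl group overall, and the inverse gradient removes the main effect of their different retention times. A response difference of a few percent is plausible, but 20% is not likely. Detector curvature could matter for a single-point comparison, but with peaks this close in size it should also contribute only a few percent.

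Weighing assumes that everything on the pan is the compound, which works well for substantial amounts of pure, dry, crystalline material. A milligram of natural isolate is often an amorphous film retaining water, solvent, salts and residues from purification. Just 200 μg of these, together with any weighing or transfer error, would explain the whole gap. The balance counts all of it, whereas the toxin peak excludes anything that evaporates or elutes elsewhere. Clean blanks and a tidy chromatogram would not rule this out.

The likeliest explanation is therefore that the weighed value overstates the toxin content and the detector result is closer to the truth. I would keep the detector value as provisional, without averaging the two or rescaling to nominal. Next, confirm it by quantitative proton NMR against a traceable standard, using the remaining isolate or a concentrated stock linked to the candidate by gravimetric dilution. A short calibration series from a fresh dinophysistoxin-1 ampoule, ideally alongside certified okadaic acid, will check curvature and equivalent response. Include those terms and the calibrant's certified uncertainty in your budget, since 2% repeatability alone does not establish the 5% target.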